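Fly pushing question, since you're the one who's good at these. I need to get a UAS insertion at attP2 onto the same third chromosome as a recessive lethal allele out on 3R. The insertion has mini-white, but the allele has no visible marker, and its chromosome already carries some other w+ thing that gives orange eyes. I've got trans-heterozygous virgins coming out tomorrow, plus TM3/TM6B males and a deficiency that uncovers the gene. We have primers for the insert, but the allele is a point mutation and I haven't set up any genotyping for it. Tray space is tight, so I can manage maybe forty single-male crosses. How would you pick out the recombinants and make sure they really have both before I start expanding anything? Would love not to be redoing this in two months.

I'd select on eye colour if possible, then confirm the lethal by complementation and the insert by PCR. attP2 is at 68A on 3L, so expect roughly 10 to 25% of chromosomes to carry both, depending on how distal your gene is.

1. Cross the virgins to TM3/TM6B males, which need to be w mutant for eye scoring.
2. Pick forty TM6B sons, comparing their eyes with age-matched males carrying one copy of each parental chromosome. If the orange marker is near the lethal, favour the darkest, which probably carry both markers. If its position is unknown, take mostly dark males plus some with UAS-like colour.
3. Cross each singly to three or four balanced deficiency virgins. Start collecting those now.
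4. Once larvae appear, retrieve each father for insert PCR, with both parental stocks as controls. Discard negatives.
5. Keep vials where the non-balancer class is missing among about 100 progeny. Run the original allele alongside as a control.
6. Recover the recombinant from siblings carrying the deficiency stock's balancer. That balancer must be distinguishable from the father's TM6B, so use Df/TM3 Sb and take Sb, non-Tubby, non-Humeral flies.

Establish two or three independent lines, and repeat the PCR and complementation before expanding. Sanger sequencing across the mutation is a cheap final check, showing a double peak in balanced flies.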